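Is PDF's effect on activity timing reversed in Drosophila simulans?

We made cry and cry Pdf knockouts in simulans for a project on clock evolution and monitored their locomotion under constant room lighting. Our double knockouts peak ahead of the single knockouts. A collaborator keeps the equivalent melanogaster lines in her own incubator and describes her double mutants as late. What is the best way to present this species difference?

First rule out the lighting. In melanogaster, cry Pdf flies can switch from hours late to hours early as constant light gets brighter, while cry flies stay put. Two rooms could therefore mimic two species. Whether simulans responds similarly is not established, so check directly.

Run all four lines together under one lamp type at roughly 30, 300 and 1,000 lux, with equal temperature and entrainment. Take day-two cosine peaks, before rhythms weaken, and plot each species' circular double-minus-single difference against intensity. Argue for divergence only if those curves differ reproducibly.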